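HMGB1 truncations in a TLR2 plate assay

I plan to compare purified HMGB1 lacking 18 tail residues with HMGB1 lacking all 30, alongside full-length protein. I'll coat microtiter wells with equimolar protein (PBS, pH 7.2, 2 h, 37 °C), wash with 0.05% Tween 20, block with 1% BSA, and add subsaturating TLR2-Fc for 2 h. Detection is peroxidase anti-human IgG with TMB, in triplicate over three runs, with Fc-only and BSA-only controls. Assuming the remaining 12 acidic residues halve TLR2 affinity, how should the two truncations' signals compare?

Your TMB colour reports the Fc retained after washing, so it depends on both receptor occupancy and the amount of accessible HMGB1. Your Fc-only and BSA-only wells should expose sticking through the tag or to the blocker.

Unequal coating could still contribute, since the truncations differ by 12 negative charges. If their affinities were identical, though, the longer one would have to coat about half as well to mimic your prediction. They share both HMG boxes and about 94% of their sequence, adsorption to polystyrene is largely hydrophobic, and PBS screens much of the charge. I would expect a modest coating difference and fairly similar signals in that case. An antibody against a shared epitope in parallel wells would confirm comparable loading.

Saturation could hide a real difference, but you are working below it. Halving affinity gives a signal ratio near 0.5 at low occupancy, rising to about 0.67 when the tighter binder is half occupied.

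So expect the protein lacking 18 residues to give roughly half to two-thirds of the background-subtracted signal of the one lacking all 30, provided TMB development stays linear. Full-length protein should be lower still if the rest of the tail adds inhibition.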